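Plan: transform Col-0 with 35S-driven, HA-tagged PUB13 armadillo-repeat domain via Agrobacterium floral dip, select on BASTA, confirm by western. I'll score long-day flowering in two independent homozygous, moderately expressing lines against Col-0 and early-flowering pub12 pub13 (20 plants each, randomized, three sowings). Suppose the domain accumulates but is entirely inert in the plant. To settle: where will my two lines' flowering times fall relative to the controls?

Let's start with what this method needs. Floral dip, BASTA selection and 35S expression are all well suited to Col-0, so our material is no problem. The comparison does assume that the transgene leaves the native flowering genes working, and with an inert protein we only have to consider effects of the DNA or RNA.

Could the T-DNA land in PUB13 itself? Integration isn't guided by homology, so carrying the ARM sequence doesn't steer it there. A target of a few kilobases in a genome of about 135 megabases gives us odds of roughly one in tens of thousands per insertion. Hitting some other flowering gene is more likely, but still uncommon, and two independent lines would hardly share the same accident.

Could the transgene silence native PUB13 through their shared sequence? That is possible with 35S constructs, and it could make the plants flower early. However, silencing strong enough to deplete the native transcript should also suppress the transgene, and we have chosen moderate expressers that accumulate the protein. That makes it unlikely, provided the western holds in the generation we score.

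Could selection itself delay the lines? Herbicide exposure or transplanting could shift flowering a little, but homozygous lines need no further selection. We can sow all four genotypes directly and grow them unsprayed under the same conditions.

We should therefore expect both lines to flower with Col-0, within ordinary variation in days to bolting and rosette leaf number, and later than pub12 pub13. Accumulating an inert domain gives us no reason to expect an intermediate phenotype. If both lines did flower reproducibly early with native PUB13 transcript levels intact, we would have good reason to doubt that the domain was inert.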